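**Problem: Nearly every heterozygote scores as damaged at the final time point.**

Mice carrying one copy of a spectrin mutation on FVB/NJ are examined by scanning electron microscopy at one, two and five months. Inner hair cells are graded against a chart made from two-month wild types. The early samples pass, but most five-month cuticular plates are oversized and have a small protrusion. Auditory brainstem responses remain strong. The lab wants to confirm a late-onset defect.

**Likely cause:** The chart may be too young for the specimens. Wild-type FVB/NJ inner hair cells can develop larger, knobbed plates by about four months while hearing stays good. From the surface, these can closely resemble pathologically swollen plates, so taking more pictures of the heterozygotes will not settle the matter.

**Remedy:** Steps 1 and 3 matter most.

1. Prepare wild types of the same background at every age, especially five months, and image the same cochlear position. Add enlargement and knobs to the chart for that age if the controls show them.
2. Rebuild the grading rules from these animals. Use one viewing angle, and enter apical area and knob presence in separate columns. A rule that fails many older wild types is probably responding to age.
3. Examine uncertain bulges in radial sections by transmission electron microscopy. Accept a homogeneous, dense plate as normal even where it overlaps a supporting cell. Treat a discontinuous plate, or one displaced to the border with the apex bulging into the scala media, as evidence of pathology.
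4. Stain for actin, spectrin and microtubules and inspect by confocal microscopy. Expect even actin and spectrin, apart from the former kinocilium site, within a microtubule ring. Microtubules in central holes point to remodeling. Validate this in five-month controls, because it has been shown only through two months.
5. Divide affected cells by examined cells for plates, and again for bundles. Plot each against response amplitude loss at the matching frequency. Strong responses cannot clear the plates, since hearing may follow bundle damage more closely.

**Decision:** Claim a late defect only if heterozygotes differ from wild types of their own age.

**Limits:** Knowledge of the normal change rests on one colony. Its dimensions, cause and precise onset are unknown, and it should not be presumed in other strains or outer hair cells.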